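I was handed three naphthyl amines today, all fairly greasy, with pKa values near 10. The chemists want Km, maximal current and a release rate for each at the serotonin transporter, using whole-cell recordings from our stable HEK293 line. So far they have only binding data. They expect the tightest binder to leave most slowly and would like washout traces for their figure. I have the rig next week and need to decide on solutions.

Our usual pH 7.4 bath would mislead me. These amines enter cells as neutral bases, inhibit from inside, then seep out and restart transport during washout. I would get low maxima and just the slow tails the chemists expect.

So I'll record everything, serotonin included, at pH 5.5, where there is about 80-fold less neutral base. My bath will contain (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette stays at pH 7.2, with 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. First I'll confirm that serotonin's Km moves only slightly, from around 0.7 to 1.1 µM.

Then I'll give five-second pulses at −60 mV, normalize to 10 µM serotonin in each cell, and fit I = Imax·C/(Km + C). A downturn would suggest the amine is still accumulating.

Good amplitudes won't make the tails trustworthy, because even in acid enough amine can leak back to rebind. I'll therefore go from five to ten times Km straight into 100 µM cocaine at pH 5.5, exchanging within 100 ms, to catch transporters as they face outward again. Serotonin gets the same treatment, and each decay gets a single-exponential fit.

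The entire gap could close. Matching serotonin's roughly 3 s⁻¹ would mean only that release is no slower than the potassium-dependent return step. Slowness that survives would support slow release or a slow conformational change. I'll repeat with tenfold more substrate, where further slowing would suggest residual permeation.

Tight binding can't vouch for a slow tail. Nor can slow peak recovery with high internal sodium and no potassium, which measures exchange mode, so I'll label every rate with its ionic conditions.

This approach rests on few compounds, and other labs' results are mixed. I'll check it by running buffer and blocker washes in the same cells.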